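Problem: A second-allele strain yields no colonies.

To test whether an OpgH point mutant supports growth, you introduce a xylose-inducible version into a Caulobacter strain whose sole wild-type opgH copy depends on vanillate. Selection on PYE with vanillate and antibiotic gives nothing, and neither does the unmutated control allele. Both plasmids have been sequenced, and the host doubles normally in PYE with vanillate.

Repeat both transformations in M2G minimal medium with 0.5 mM vanillate, including recovery, selection and patching. Incubate plates at 30°C for three to five days. Scaling up in PYE is unlikely to help, because a medium that sustains this host may still prevent its derivatives from being made. Low osmolarity is the probable, though untested, reason. Use the control allele to check that the switch works before judging your mutant toxic. Never omit vanillate, since M2G does not rescue depletion. Completed strains may return to PYE with inducer.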